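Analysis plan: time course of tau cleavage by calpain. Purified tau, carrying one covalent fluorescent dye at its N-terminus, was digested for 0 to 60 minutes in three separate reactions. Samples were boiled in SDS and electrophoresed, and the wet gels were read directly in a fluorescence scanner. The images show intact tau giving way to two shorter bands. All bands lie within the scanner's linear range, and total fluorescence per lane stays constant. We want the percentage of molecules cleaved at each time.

Divide the summed fluorescence of the two fragments by that of all three bands, after subtracting local background, and multiply by 100. This gives the percentage cleaved, and we will use it as it stands.

The same arithmetic would need checking if the bands came from a Western blot. An antibody can give very different signals per molecule for a protein and its fragments, even when all are denatured and contain the whole epitope. Blot fractions therefore have to be compared with an antibody-independent measurement before they are read as proportions.

Here the signal comes from a covalent dye read in the gel, with no antibody or transfer involved. Every visible molecule carries one dye whatever its length, so there is no need to divide by mass. The constant lane totals also indicate that no appreciable signal is lost on cleavage.

We will calculate the percentage for each reaction and plot the mean and standard deviation against time. Unlabeled C-terminal pieces are invisible, so each starting molecule is counted once.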